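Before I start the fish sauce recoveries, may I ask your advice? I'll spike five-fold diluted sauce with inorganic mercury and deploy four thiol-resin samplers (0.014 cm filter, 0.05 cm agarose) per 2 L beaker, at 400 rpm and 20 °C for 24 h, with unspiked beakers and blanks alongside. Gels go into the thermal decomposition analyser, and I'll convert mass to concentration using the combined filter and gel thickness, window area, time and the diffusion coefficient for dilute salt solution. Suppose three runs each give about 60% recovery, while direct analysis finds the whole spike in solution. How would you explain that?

These samplers collect mercury at a rate set by its diffusion coefficient divided by the path length, with the resin acting as a sink. Low recovery with the whole spike still in solution therefore means that transport is slower, or the path longer, than your calculation assumes.

Could the unstirred layer at the face be enough? Your path is 0.064 cm, so it would take about 0.043 cm of still liquid to bring recovery down to 60%. At 400 rpm I'd expect roughly 0.02 cm or less. Alone, that could cost up to a quarter of the uptake, but sideways diffusion makes the effective area of a standard sampler roughly a fifth larger than its window, and the two largely cancel. That leaves perhaps 10%, well short of your 40%. Depletion is small too, since four samplers clear only roughly 0.1 to 0.15 L of the 2 L in a day.

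That brings me to the coefficient. Even diluted five-fold, fish sauce is rich in salt, amino acids and peptides. Mercury will be largely bound to organic ligands, and those complexes diffuse more slowly than the species in dilute salt solution, while some may release mercury slowly. Direct analysis counts them all.

So I'd explain the result as a matrix effect, with an effective coefficient about 0.6 times the one you used. Determine it from mass uptake against time in spiked, diluted sauce, and use that value for samples deployed under the same conditions.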